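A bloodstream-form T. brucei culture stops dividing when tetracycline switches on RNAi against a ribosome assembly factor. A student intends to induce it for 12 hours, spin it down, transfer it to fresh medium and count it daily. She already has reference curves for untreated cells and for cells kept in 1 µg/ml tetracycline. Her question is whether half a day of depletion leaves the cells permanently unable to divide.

Most people would first wash out the standard dose. Consider what generates the resulting curve. If induction uses concentration C and washing leaves an effective fraction f, cells subsequently experience fC. Recovery requires both surviving capacity to divide and fC below the level T that sustains knockdown. A flat curve cannot say which condition failed.

Full arrest also requires C to reach some minimum M. The useful range is therefore M ≤ C < T/f. Because T and f are unknown, C = M is the safest choice. Higher doses are not proven to fail, but they add carryover without adding arrest.

Working at this edge demands consistency, which favours doxycycline. Around 300 pg/ml can arrest fully and still wash out, despite its potency. Tetracycline needs about 2 ng/ml and reportedly fluctuates more. These values come from a single VSG line, so she must measure M.

She should test 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline in tetracycline-free medium, pulse with the lowest dose that always matches full induction, wash, and track counts and mRNA for at least three days.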